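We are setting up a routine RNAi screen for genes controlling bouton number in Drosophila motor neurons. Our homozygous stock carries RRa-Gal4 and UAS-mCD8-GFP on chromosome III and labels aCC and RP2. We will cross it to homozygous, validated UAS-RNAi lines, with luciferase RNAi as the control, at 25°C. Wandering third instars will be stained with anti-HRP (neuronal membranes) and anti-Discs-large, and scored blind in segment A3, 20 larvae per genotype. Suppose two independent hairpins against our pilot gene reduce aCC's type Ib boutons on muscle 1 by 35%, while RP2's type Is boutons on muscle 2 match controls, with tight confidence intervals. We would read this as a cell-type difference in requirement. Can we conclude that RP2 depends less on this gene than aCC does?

For this reading to hold, I need the aCC phenotype to be real, the RP2 count to be reliable, and the gene product to be comparably depleted in both cells.

Two independent hairpins make an off-target effect unlikely, and luciferase RNAi controls for Gal4 and hairpin expression. Could Ib and Is terminals be confused? Discs-large staining is much stronger around Ib boutons, so blind scoring in one segment should separate them. Tight intervals also exclude a similar RP2 reduction hidden by noise.

That leaves depletion, for which I have only "validated" hairpins and a driver that "labels aCC and RP2". Validation shows that the hairpins can work, but not how well they work in RP2. Labelling shows that Gal4 has been active there, but mCD8-GFP is stable and can remain visible after expression weakens. It also describes the homozygous stock, whereas the scored larvae carry one copy of the driver. Expression could be weaker, patchier or shorter-lived in RP2 during the days when boutons are added, and anti-HRP will show the terminal regardless.

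Would that be enough to produce this result? If aCC lost 85% of the protein and RP2 lost 40%, two cells with identical requirements could fall on opposite sides of a threshold. Both hairpins share the driver, so both would repeat the pattern, and more larvae would only make it more precise. I don't know that knockdown differs, but nothing here excludes it.

So I can't yet conclude that RP2 depends less on the gene. I would run the screen and report that this knockdown reduces aCC boutons without detectably changing RP2 boutons. Before claiming different requirements, I would measure the target protein in identified aCC and RP2 cells from the actual crosses, relative to luciferase controls, early and late in larval growth. The claim becomes reasonable if RP2 is depleted at least as strongly and still makes its normal number.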